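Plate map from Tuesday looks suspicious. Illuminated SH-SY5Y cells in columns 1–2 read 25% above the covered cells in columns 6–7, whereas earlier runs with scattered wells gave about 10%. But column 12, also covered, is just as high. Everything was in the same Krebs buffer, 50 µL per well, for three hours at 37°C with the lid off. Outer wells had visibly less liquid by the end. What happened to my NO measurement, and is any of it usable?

This is almost certainly an evaporation edge effect. Column 12 got no light but matches your illuminated columns, so position alone can explain the 25%. Three hours uncovered takes a substantial fraction of 50 µL, especially at the edges, concentrating salts and any extracellular dye and stressing the cells. Temperature gradients may have contributed. Light leakage is unlikely to reach column 12 while sparing the middle.

I wouldn't use Tuesday's plate to estimate the light effect. Comparing column 1 with column 12 is the fairest check, and it suggests little difference, but those cells were too stressed for that to be a convincing negative. Your earlier 10% with scattered wells is more credible, provided it holds when you exclude the outer wells.

Next time, use the inner 60 wells at 100 µL and fill the perimeter with 200 µL of buffer. Keep a clear lid or optical seal on, measure the light dose through it, and watch for condensation. Scatter illuminated and covered wells again, and read each before and after exposure. If your Krebs is bicarbonate-buffered and sits in room air, switch to Krebs-HEPES, because the pH will climb. Shorten the three hours if your dose allows.

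To confirm the fix, run one entirely unilluminated plate and weigh it before and after. You want a flat map and less than about 5% liquid loss.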